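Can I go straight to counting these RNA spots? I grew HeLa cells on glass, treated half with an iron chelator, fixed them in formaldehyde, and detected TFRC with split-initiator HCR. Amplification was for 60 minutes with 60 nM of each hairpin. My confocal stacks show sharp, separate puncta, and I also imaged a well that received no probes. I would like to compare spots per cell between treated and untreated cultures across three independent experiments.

Yes, count them. Hairpin concentration becomes a concern when amplification runs overnight, as it often does to overcome autofluorescence in paraffin sections. Over those hours, 60 nM can build up nonspecific signal, and 6 nM is worth trying. Your reaction lasted one hour, within the conventional 45 to 90 minutes for digital HCR, where 60 nM is the appropriate concentration. Diluting the hairpins at that duration would dim your puncta and risk losing real ones.

Segment the cells and detect spots in three dimensions, so that a punctum spanning several planes is counted once. Choose the intensity threshold with help from the no-probe well, verify it on a few stained fields, and hold it constant between conditions. Look over the highest-expressing cells, and use integrated intensity for the comparison if their spots turn out to overlap. Finally, average the counts per cell for each condition within each experiment, and compare the three pairs of averages.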